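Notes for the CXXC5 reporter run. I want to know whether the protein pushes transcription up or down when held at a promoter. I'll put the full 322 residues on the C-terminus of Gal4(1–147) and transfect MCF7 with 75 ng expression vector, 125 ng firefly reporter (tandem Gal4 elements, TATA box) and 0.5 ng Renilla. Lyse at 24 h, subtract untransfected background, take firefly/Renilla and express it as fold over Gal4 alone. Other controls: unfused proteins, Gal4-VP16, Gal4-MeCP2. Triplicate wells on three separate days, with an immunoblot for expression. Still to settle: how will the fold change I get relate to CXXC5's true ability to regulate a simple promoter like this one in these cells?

Gal4 tethering was built around modular regulatory domains that work wherever they are placed. It assumes that the fusion reaches the nucleus, that Gal4 still binds, and that the passenger does not decide where it goes. I need to check whether CXXC5 fits.

Could the attachment disable Gal4? That would give a false result near one, and an immunoblot would not expose it. But residues 1–147 contain their own DNA-binding, dimerisation and nuclear localisation functions, and routinely tolerate C-terminal partners much larger than 322 residues. CXXC5 is itself nuclear, and I see no particular reason for it to block a separately folded domain. This seems unlikely.

Unlike a simple activation domain, CXXC5 also binds unmethylated CpG, which is plentiful in bacterially grown plasmids and genomic CpG islands. The fusion could be diverted there or act on the Renilla plasmid. To hide its activity, though, diversion would have to leave the tandem Gal4 sites largely empty, which is unlikely with an overexpressed protein and Gal4's much tighter binding. Unfused CXXC5 and the raw Renilla values will show any substantial untethered effect.

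The assay also needs room to move in both directions. A TATA promoter is weak, so repression has less range than activation. Still, 125 ng of reporter should give basal light measurably above untransfected background, and Gal4-MeCP2 directly tests whether a decrease can be seen.

I expect the fold change to be a fair measure of the direction and approximate strength of CXXC5's effect when held at this promoter in MCF7. A value above one means activation, and a value below one means repression. If the fusion is expressed, VP16 activates and MeCP2 represses, a value near one means little intrinsic activity here, although CXXC5 could still regulate native genes through chromatin or partner proteins.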